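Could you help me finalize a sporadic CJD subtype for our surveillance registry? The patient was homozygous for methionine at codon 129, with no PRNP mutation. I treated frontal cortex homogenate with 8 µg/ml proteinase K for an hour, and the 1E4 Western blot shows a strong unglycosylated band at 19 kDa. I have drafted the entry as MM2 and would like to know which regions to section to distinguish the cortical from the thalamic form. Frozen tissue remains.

Hold the entry, because the "2" in MM2 has not been established. After such light digestion, 1E4 can show type 1 PrP^Sc at 19 kDa, with the expected 21 kDa band dominating only above about 25 µg/ml. Your patient could be MM1.

1. Record "MM, type undetermined" for now.
2. Digest equal aliquots with 0, 5, 10, 25, 50 and 100 µg/ml proteinase K for one hour at 37 °C, alongside type 1, type 2 and non-CJD brain.
3. Probe duplicate blots with 1E4 and 3F4.
4. Read only doses where those controls give 21 kDa, 19 kDa and no signal, respectively. This usually takes at least 50 µg/ml.
5. Enter MM2 if the 19 kDa band survives and 3F4 also detects it. Enter MM1 if 21 kDa replaces it. Consider mixed types only if both survive.

If the signal fades near 25 µg/ml and 3F4 is negative, leave the case untyped and investigate protease-sensitive abnormal PrP, starting with immunohistochemistry against non-CJD tissue. The choice between cortical and thalamic forms arises only once type 2 is confirmed.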